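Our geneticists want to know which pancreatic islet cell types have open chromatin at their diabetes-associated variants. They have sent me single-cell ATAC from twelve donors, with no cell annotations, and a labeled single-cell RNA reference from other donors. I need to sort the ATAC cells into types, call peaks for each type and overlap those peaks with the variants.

The tempting route is to train the joint embedding with an RNA-label classifier, but that seldom improves transfer and tends to make GLUE worse, even on shared types. Beta cells mislabeled as delta cells could then send our geneticists after the wrong cell type.

I will therefore fit GLUE to counts without labels, assign identities afterward from the 30 nearest RNA neighbors, and only then call peaks. Supervision would have to prove itself for this method on independently annotated ATAC cells from held-out donors. I have none, so the default stands.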